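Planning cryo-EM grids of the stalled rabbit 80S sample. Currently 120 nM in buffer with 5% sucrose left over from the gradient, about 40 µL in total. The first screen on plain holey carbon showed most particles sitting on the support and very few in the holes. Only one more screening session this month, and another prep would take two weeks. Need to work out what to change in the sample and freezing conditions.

My best bet is to switch to grids with a 2 nm continuous carbon film and remove the sucrose. The ribosomes already like carbon, so this puts them over the holes, and 120 nM is enough on a film. The sucrose mainly costs contrast. No new prep is needed.

I'll keep 10 µL untouched and pass 30 µL through a small spin desalting column equilibrated in the same cold buffer without sucrose, keeping the magnesium unchanged. Pelleting or concentrating so little risks losing it. I'll check recovery by A260 (1 unit is about 20 nM) and freeze grids straight away.

Starting conditions will be:

- Quantifoil R2/2 or R1.2/1.3 with 2 nm carbon, glow discharged gently for 15 to 20 seconds at about 10 mA and used within half an hour.
- A 3 µL drop at 4 °C and 100% humidity, with a 30 second wait for adsorption and a 3 second blot.

The material should cover about ten grids:

- Four will have undiluted desalted sample, with waits of 30 or 60 seconds and blots of 2.5 or 4 seconds.
- Two will have a twofold dilution, in case of crowding.
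- Two will have the original stock diluted threefold in sucrose-free buffer with a 60 second wait, as insurance against column losses.
- Two will be plain holey grids with two or three rounds of application and blotting to saturate the support, in case the film adds too much background or preferred orientation.

Before the session, I'll check a little desalted sample by negative stain for intact 80S. At the microscope, I'll start with an undiluted film grid. Sparse particles call for the longer wait, while particles only in thicker ice call for the shorter blot. If coverage is good, I'll collect a short dataset to check views and tRNA occupancy, and save that grid. If the film disappoints, graphene oxide is next, with any leftover sample snap frozen for it.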